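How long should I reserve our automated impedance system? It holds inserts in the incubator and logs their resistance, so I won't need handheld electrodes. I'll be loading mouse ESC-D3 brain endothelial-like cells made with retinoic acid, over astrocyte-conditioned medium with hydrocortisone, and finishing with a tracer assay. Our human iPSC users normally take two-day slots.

**Best answer:** Reserve ten days. Your cells need about a week to tighten, whichever instrument reads them. On day 3 they have less than half their eventual resistance, and they settle near 400 Ω·cm² around day 7. A two-day slot would end with the barrier still forming.

Use collagen IV/fibronectin on the inserts, as laminin-511 gives only about half the resistance. Replace the medium every day and watch the blank-corrected trace. Add your tracer once it flattens at 300 Ω·cm² or more, aiming for day 7 or 8 within days 5–10.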